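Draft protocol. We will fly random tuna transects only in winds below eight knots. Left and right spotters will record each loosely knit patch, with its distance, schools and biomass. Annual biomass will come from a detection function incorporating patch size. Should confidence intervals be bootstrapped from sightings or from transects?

Comments. Whitecaps hiding fish would be most people's objection, but your wind limit meets it. The intervals depend more on a sighting having no fixed boundary. When neighbours get recorded jointly, numbers shrink and apparent individuals grow. At overexcitable fly synapses, supposedly single packets of transmitter look oversized, probably because several are released at once.

Likewise, schools divided between spotters near the line may be combined farther out. Your model would mistake this for missed small patches, centring either interval on too much biomass. Settle the estimator first.

1. Plot total schools and total biomass in equal-width distance bands, pooled and by year, before fitting.
2. If these are flat, use a strip transect: biomass inside it divided by 2wL, where w is half-width and L is distance searched.
3. If they decline, narrow the strip or fit detection to single schools.
4. Bootstrap whole transects with the chosen estimator.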